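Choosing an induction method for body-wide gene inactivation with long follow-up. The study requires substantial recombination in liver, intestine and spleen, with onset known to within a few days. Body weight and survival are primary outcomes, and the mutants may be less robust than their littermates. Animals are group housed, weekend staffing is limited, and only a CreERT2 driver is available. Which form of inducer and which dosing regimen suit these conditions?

I'd use tamoxifen by oral gavage, at 20 mg/ml in corn oil, giving 100 mg/kg on Monday, Wednesday and Friday. This gives each group-housed animal a known dose, confines onset to about a week and usually recombines liver and intestine well. It also avoids the peritoneal inflammation from IP oil that could confound weight and survival in fragile mutants.

Pilot it in a few animals, measuring recombination in all three organs 7 to 10 days after dosing. If spleen falls short, add one or two doses the following week. Use the pilot to find the weight nadir too, then shift the schedule or arrange cover so that it doesn't fall on an unattended weekend.

Weigh daily through induction, give everyone wet mash, and include tamoxifen-treated Cre-negative and Cre-only controls. House any vehicle controls separately, because tamoxifen transfers between cagemates. Recheck recombination at the end, as unrecombined cells can repopulate gut and spleen.

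If nobody is skilled at gavage, 75 mg/kg IP daily for five days is the usual alternative. If your mutation might prime p53, however, pilot subcutaneous dosing instead (for mice over 20 g, 3 mg on Monday, then 2 mg daily through Thursday), which can recombine comparably. IP dosing may severely injure the gut in such mutants while sparing controls, making a survivable genotype look lethal. Tamoxifen chow needs the least handling, but food aversion causes weight loss and variable intake blurs onset, so it suits this study poorly.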